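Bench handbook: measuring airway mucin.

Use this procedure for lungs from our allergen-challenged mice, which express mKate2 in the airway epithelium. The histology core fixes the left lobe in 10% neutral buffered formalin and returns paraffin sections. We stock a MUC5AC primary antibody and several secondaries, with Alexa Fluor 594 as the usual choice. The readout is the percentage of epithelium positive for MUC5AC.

1. Reserve the Texas Red channel for mKate2. Its own fluorescence can outlast formalin, wax and dewaxing, so expressing cells would enlarge an Alexa Fluor 594 mucin mask.
2. Image dewaxed, DAPI-only sections from challenged reporter-positive and reporter-negative mice at identical settings. Extra epithelial signal reveals the reporter, whose retention has only been described qualitatively.
3. Detect MUC5AC with Alexa Fluor 647, because thresholds cannot separate equally bright signals sharing a channel.
4. Confirm that the reporter-only section gives almost no area in that channel, since bleed-through would also count as mucin.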